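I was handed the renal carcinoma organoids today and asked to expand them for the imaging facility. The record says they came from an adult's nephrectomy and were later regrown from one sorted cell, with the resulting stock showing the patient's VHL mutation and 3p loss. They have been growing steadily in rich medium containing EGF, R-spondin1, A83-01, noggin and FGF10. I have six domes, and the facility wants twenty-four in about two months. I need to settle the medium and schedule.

The main thing is to keep these cells in the medium they already grow well in. I did pause over R-spondin1 and A83-01. In a fresh kidney tumour digest, they encourage normal epithelium that can crowd out the cancer, and there I would omit both while keeping EGF. But this stock descends from a single cell and carries the tumour's alterations. It has no normal population to be overtaken by. Comparing factor withdrawals against healthy kidney would use up weeks and cells without making it any purer.

That leaves me with a routine expansion.

1. I will copy the recorded recipe exactly and reserve enough of one Matrigel lot for the whole job, so that the organoids' appearance stays comparable.
2. I will photograph the current domes as a reference and send spent medium for a mycoplasma test.
3. When the domes are ready, I will passage them by the line's existing protocol, using 10 µM Y-27632 to help the cells survive dissociation. I will replate in 40 µL domes with the Matrigel above 75%.
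4. I will feed on the established schedule and allow two to three weeks between splits. Two rounds at 1:2 take six domes to twenty-four in four to six weeks. If growth permits one round at 1:3, I will have thirty-six.
5. I will freeze any surplus as a backup, recording the passage number and medium.
6. Before handover, I will confirm identity by short tandem repeat profiling and compare the cultures with my first photographs. Clonal lines can still drift or be mislabelled.

If growth slows, I will look first at reagent age, seeding density and how harshly I dissociated them. The timetable leaves at least a couple of spare weeks, so I can order the usual supplements today and book the microscope for week eight.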